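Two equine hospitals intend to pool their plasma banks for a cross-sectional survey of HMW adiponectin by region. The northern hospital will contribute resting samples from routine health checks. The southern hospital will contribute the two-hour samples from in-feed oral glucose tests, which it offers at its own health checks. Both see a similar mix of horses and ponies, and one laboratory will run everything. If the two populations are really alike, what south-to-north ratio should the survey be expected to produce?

Two hours into an in-feed glucose test, median HMW adiponectin across horses and ponies stands roughly 20–50% above its resting level. The expected result, and the right design, follow from that.

Step 1. Let R be an animal's resting concentration. Apart from assay error, a northern tube reads R.

Step 2. A southern tube reads R × F, where F is that animal's fold change during the test.

Step 3. The survey calculates median(R × F) in the south divided by median(R) in the north. If resting concentrations are alike, expect about 1.2 to 1.5, where the obvious prediction would be 1. Total adiponectin does not detectably change during the test, so its ratio should be near 1.

Step 4. Taking logarithms and averaging gives: observed difference = true regional difference in mean log R + mean log F. Every southern sample contains the second term and no northern sample does. There is one equation with two unknowns, so neither more animals nor a timing covariate will separate them.

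Step 5. Dividing southern values by a constant k gives R × F/k, which equals R only where F happens to equal k. But F varies, and about a third of animals show no rise. With k = 1.35, an unchanged animal would be reported about 26% too low. Nor is there a dependable k for the group, since the rise is smaller in heavier animals, in horses and in geldings.

Step 6. The way to remove F is to collect blood before the meal, when the reading is simply R. Without such samples, the report would have to say that region and sampling time cannot be disentangled.

The southern hospital should therefore retrieve any stored pre-meal plasma or resample at rest. For new collections, both hospitals should withhold hay and concentrates for three hours and draw before offering feed. Calculate the regional ratio from resting values alone.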